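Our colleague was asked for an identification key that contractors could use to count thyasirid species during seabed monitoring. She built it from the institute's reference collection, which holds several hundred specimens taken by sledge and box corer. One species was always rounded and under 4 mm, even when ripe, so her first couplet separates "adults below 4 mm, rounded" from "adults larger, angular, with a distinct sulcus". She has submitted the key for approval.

Samples taken with the same gear share the same omissions, however many there are. Skimming sledges and small cores may never catch large individuals that are buried deeply, uncommon or patchily spread. Since a ripe thyasirid can still grow and become more angular, this couplet could send one species down both branches and inflate the contractors' counts.

Before approval, she should above all inspect regional hauls that dug well down and landed plenty of sediment. Large shells in them, including those already named as something else, should be compared with her small species by prodissoconch size and sculpture or by DNA. She should then order the matching shells by length and plot their proportions to learn which features change with growth.

If those hauls reveal nothing bigger, the couplet is much safer. If they cannot be obtained, she should use characters that growth does not alter and note that 4 mm is merely the largest size seen. Few observations underlie this concern, so the key should not assert that a larger form exists.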